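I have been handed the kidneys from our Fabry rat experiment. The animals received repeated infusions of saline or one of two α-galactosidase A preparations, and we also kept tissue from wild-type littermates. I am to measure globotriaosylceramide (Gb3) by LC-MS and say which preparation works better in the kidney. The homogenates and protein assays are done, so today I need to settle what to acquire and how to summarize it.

My first thought was one total per rat. In Fabry mouse kidney, though, infused enzyme lowers non-hydroxylated Gb3 and barely touches species with one or two extra ceramide hydroxyls. If rats are similar, those species will put a floor under the total and make unequal enzymes look alike.

So I need all three classes, from about C16 to C26, including unsaturated chains. Ordinary d18:1/16:0 Gb3, with neutral mass 1023.67, counts as non-hydroxylated, and each extra hydroxyl adds 15.9949 Da. I will extract protonated ions at 2 ppm and fix the species list on pooled saline and treated extracts before comparing groups.

For every rat, I will quantify against the internal standard, normalize to protein and sum by class. The main comparison will be the between-enzyme ratio of geometric means for non-hydroxylated Gb3, with its confidence interval. Each class and the total also get reported as 100 × treated/saline, since hydroxylated Gb3 is still storage.

The mouse evidence is thin and may not transfer. Before trusting this endpoint, I must check that the rats' hydroxylated classes stay near saline levels.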